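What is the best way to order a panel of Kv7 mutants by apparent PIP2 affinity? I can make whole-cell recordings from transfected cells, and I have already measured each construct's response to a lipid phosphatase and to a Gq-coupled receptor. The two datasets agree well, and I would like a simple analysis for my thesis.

Most people would put the hardest channel to inhibit at the top. Yet that channel may require the most PIP2, since slow exchange could bias both datasets alike.

Set the direction by adding PIP2 through PIP5K coexpression. With subunit composition matched, calculate each construct's fold increase in mean current density at saturating voltage. Small basal currents that rise further than wild type's in fold terms, and are fully rescued, imply lower apparent affinity, provided surface expression is normal. Treat decay and recovery as kinetics only. Known reversals are few, so confirm surprises using diC8-PIP2 on excised patches.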